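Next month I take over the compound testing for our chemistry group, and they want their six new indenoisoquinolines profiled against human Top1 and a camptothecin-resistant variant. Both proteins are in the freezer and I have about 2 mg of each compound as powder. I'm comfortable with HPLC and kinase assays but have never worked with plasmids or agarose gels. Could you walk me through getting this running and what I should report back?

I'd use a plasmid nicking assay, since indenoisoquinolines trap Top1 on cut DNA and can also intercalate, which confuses simple relaxation assays. Buy supercoiled pBR322 and make 10 mM DMSO stocks, checking solubility and purity by HPLC. Store aliquots frozen and dark.

First learn the gels by titrating each enzyme. Incubate 250 ng plasmid in 20 µL of 10 mM Tris pH 7.5, 50 mM KCl, 5 mM MgCl2, 0.1 mM EDTA and 15 µg/mL BSA for 30 minutes at 37 °C. Stop with 0.5% SDS, add loading dye, run on 1% agarose in TAE at 5 V/cm for two hours, and stain afterwards. Check that equal enzyme concentrations give similar relaxation, since a weak prep can mimic resistance.

For nicking, increase both enzymes equally until 10 µM camptothecin gives a clear wild-type signal. Test compounds at 0.01 to 100 µM, solubility permitting, with constant 2% DMSO. Include DNA alone, enzyme alone, compound without enzyme and camptothecin. After SDS, digest with 0.2 mg/mL proteinase K for 30 minutes at 50 °C. Run these gels with 0.5 µg/mL ethidium bromide (wear gloves), which leaves nicked DNA as the slowest main band.

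Report percent of total DNA nicked minus each enzyme's drug-free background, maximum effect relative to camptothecin on wild type, EC50 where curves plateau and variant to wild-type ratios for both plateau and EC50, from three runs with gel images. EC50 is relative to each curve's own maximum, so it can look normal or even lower when very little DNA is cut. Call the variant sensitive to a compound only if both plateau and potency hold up. Flag precipitation and bell-shaped curves, which often indicate intercalation.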